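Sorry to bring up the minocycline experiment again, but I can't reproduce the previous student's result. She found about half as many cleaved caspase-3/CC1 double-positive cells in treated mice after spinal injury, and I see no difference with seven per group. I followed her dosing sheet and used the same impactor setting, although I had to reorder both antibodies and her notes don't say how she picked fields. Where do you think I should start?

I'd start with the slides you already have, because field selection and the new antibodies are the likeliest differences. If her slides or images survive, have someone code both sets and count them by one rule. If her effect disappears, suspect sampling. If it holds, stain her spare sections alongside yours to separate staining from biology.

Then work through these in order:

1. Standardise the sampling. Apoptotic oligodendrocytes cluster in degenerating white matter tracts rostral and caudal to the lesion, so field placement could create or hide a twofold difference. Count whole tracts at fixed distances, such as 1, 2 and 3 mm either side of the epicentre. Report double-positive cells per area and as a fraction of CC1 cells, with one value per mouse. If she sampled around a day after injury, check whether her fields included grey matter near the lesion, where neurons can become CC1-positive and be counted as oligodendrocytes.

2. Validate both antibodies. Compare clones and catalogue numbers with her orders, confirm that the caspase antibody is specific for the cleaved form, and titrate each. Include thymus as a caspase positive control, uninjured cord, and injured cord without primary. CC1 is a mouse antibody, so use an IgG2b-specific secondary to reduce background from endogenous IgG.

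3. Compare the injuries and timing. The same setting can give different lesions with different surgeons, so check actual force, displacement and spared white matter. Match her survival time too, since this apoptosis is prominent at around one to two weeks. If your vehicle counts are far below hers, you may have little death to prevent.

4. Check the drug preparation. Minocycline degrades in solution, so make it fresh, protect it from light, and confirm the salt, pH and delay to the first dose.

If all of that holds up, look at the confidence interval for your treated-to-control ratio. With seven per group it may include a halving, in which case the experiments don't necessarily disagree. Published minocycline results are mixed, so your null could also be right. Any repeat should be randomised, blinded and powered for a smaller effect, perhaps 30%.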